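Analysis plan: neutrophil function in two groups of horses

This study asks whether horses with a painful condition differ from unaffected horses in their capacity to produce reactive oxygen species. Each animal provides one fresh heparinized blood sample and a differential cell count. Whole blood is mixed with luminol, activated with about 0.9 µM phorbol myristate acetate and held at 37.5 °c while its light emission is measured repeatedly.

Emission will be read every 5 minutes for no less than 90 minutes, because the equine maximum is expected near 55 minutes. A half-hour window, suitable for mammals that peak at 10–15 minutes, would end during the rise and make slow responders look weak. Since support for this timing is limited, we will first run a few horses and confirm that their signals decline. Should any highest value lie among the final readings, we will lengthen the recording for all animals before collecting the curves used to compare groups.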